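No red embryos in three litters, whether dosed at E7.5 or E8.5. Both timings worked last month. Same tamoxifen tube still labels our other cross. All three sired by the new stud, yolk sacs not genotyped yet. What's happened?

The new stud is the prime suspect: he probably doesn't carry the allele he's meant to contribute, whether that's the CreERT2 or the reporter. He is common to all three failures, both timings have worked before, and the tamoxifen works in another cross. If he were heterozygous and the dams homozygous for the other allele, half the embryos should be able to label, so three blank litters would be very unlikely by chance.

Take a fresh ear clip from him and run it with the yolk sacs for both Cre and the reporter, including a known positive and a wild type. Use primers specific to your driver, because a generic Cre PCR will pass a male from the wrong Cre line. Check his ear mark against the cage card and his parents' records while it runs.

If he and the yolk sacs lack the allele, replace him, ideally with last month's sire or a genotyped relative. If his allele is there but the maternal one is missing, genotype the dams. If both parents turn out to be heterozygous, only a quarter of embryos can label, so count how many double positives you actually collected.

If there are embryos with the correct driver and reporter that stayed dark, look next at induction. Your other cross may recombine at a much lower exposure, so a partly precipitated or ageing stock could still pass that test. Make it fresh, confirm the dose and plug dates, and dose one litter from him alongside one from a proven male. If only his fails, suspect a silenced transgene, particularly if the driver is a random insertion, and retire him. Image a known red sample in the same session, and section a double-positive embryo before calling it negative, since sparse labelling is easy to miss in whole mount.

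Meanwhile, put your next females with a proven male tonight so you don't lose another week, and hold back any of the new stud's offspring from breeding.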